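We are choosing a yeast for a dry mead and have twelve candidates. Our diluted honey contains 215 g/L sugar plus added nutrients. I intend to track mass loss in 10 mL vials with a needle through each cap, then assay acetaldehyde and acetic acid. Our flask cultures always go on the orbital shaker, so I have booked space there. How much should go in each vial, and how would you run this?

Start with 5 mL, and use a stationary shelf for the screen. For grape must, nothing else tested in these vials repeats as well. Swirling adds vial-to-vial variation, most likely because the liquid picks up oxygen.

It could also misrepresent your candidates. A swirled 5 mL usually makes less acetic acid, while a swirled 3 mL overshoots wine concentrations badly for both of your compounds. Neither problem need show in mean CO2 curves, which can track those of bigger shaken vessels.

Reports from different labs conflict, and honey may behave differently, so use your booking for a pilot:

1. Give four yeasts six still and six shaken vials apiece, each holding 5 mL of filtered honey must with 2 × 10⁶ viable cells/mL.
2. Ferment at 24 °C with 26G vents, weighing at least twice daily.
3. Assay when sugar falls below 1.5 g/L.
4. Compute 100 × SD / mean for each yeast and trait, then average across yeasts.
5. Add up kinetic and metabolite scores separately, and choose the condition with the smaller sums.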